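A worm researcher would assume that giving every strain an hour to find an odor is fair. But I read that washing leaves touch-insensitive mutants stuck in clumps while normal animals get going. Their attraction is probably underestimated because they start late, on a fading gradient.

A pharmacologist might likewise think a day ample for β-galactosidase injected into brain ventricles to enter neurons, since cultured cells absorb it within hours. Neuronal staining actually takes about two days, possibly reflecting slow transport. Both observers risk writing "cannot" where the truth is "not yet".

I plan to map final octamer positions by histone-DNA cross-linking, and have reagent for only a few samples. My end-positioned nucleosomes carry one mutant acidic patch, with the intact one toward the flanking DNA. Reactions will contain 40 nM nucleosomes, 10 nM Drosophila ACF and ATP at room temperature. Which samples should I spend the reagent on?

My instinct is to pick the hour when wild type has settled, which again lets the quickest case set everyone's deadline. Octamers bound for the far end are my straggling worms or unstained neurons. I'd get a precise map of a halfway point. A head start helps the worms, but my delay comes mid-journey, probably from slow equilibration.

With ACF this scarce, the centered intermediate can pass for the product, because onward movement takes overnight to days. I'll follow gels through 1, 4, 17, 48 and 90 hours, beside a 100 nM ACF reaction. Then I'll map the starting material, the excess-enzyme product and the 90-hour sample, calling the last one final only if the late gels agree and the two products resemble each other.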